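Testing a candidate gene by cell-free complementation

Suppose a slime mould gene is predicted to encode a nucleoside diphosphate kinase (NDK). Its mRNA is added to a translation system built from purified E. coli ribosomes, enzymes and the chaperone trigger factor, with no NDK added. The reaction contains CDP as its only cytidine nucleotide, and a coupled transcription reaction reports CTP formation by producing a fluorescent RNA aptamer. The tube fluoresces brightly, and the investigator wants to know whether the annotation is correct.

Accepting this signal could credit the candidate with work done by bacterial NDK. That enzyme can accompany trigger factor even through rigorous repurification, so assemble the system without this nonessential chaperone. Give the other tagged proteins two stringent rounds of affinity chromatography, and wash the ribosomes with salt and detergent, accepting reduced protein output. Credit the gene only if fluorescence exceeds a control lacking its mRNA. If folding requires trigger factor, use a batch demonstrated to be free of NDK activity. Evidence for this carryover is limited, so test local stocks.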